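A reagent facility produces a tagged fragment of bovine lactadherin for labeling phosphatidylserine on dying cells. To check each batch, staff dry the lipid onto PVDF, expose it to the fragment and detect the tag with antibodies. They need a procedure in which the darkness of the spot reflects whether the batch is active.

Signal requires both active protein and accessible lipid. Head groups project less than about 1.5 nm, so a bulky blocker arriving first could cover them, making a good batch appear inactive. Yet bare PVDF needs blocking. Supplying both proteins at once lets the fragment compete for lipid while excess blocker coats the rest.

Therefore, place the dried, unblocked membrane in fresh PBS containing 0.1% Tween 20, 3% BSA and 1–5 µg/mL fragment for 1.5 hours at room temperature.

This mechanism is unproven, so compare both orders using a trusted batch and equal binding times.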